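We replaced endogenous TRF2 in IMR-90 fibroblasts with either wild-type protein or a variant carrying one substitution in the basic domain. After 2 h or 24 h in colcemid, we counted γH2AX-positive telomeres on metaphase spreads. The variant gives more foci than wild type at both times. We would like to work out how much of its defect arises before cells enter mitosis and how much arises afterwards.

A spread displays foci carried into mitosis together with foci formed since entry. Define each excess as the variant mean minus the wild-type rescue mean. If H is the inherited excess and M the mitotic excess, then approximately:

E(2 h) = H + M(2 h)

E(24 h) = H + M(24 h)

Reading E(2 h) as H requires M(2 h) to be zero. That ordinarily holds because mitotic deprotection takes about four hours of arrest. However, one TRF2 substitution can apparently shorten the delay. Subtraction then transfers M(2 h), possibly the whole early excess, to interphase.

Two equations cannot fix three unknowns, so you need another observation. Count telomeric foci in untreated interphase nuclei and calculate their excess within each replicate. Verify that knockdown alone raises this count and wild-type rescue lowers it.

If nuclei show no excess, the raised 2 h count indicates accelerated mitotic deprotection, and E(24 h) − E(2 h) measures only later accumulation. If they show an excess, inheritance may contribute. Do not substitute the nuclear value for H, because nuclei and spreads differ in detection and sister-telomere resolution.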